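Within tens of seconds of the blue light going off, the sensor in LOVTRAP resets. This tool should then pull a released protein back onto mitochondria. Yet the protein can linger in the cytosol, probably partly because its anchors aggregate, so sensor timing exaggerates recovery.

Zinc-finger proteins prepared for DNA-binding selections can also promise too much. A preparation may glow through its tag and run at the right size but, for reasons unknown, select no recognisable sequence. Each check confirms one requirement and leaves the others untested.

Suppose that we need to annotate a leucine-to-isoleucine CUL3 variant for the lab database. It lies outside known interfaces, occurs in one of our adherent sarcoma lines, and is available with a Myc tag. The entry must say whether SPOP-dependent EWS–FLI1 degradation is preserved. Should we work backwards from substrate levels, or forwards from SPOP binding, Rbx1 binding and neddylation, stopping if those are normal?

Stopping there would leave requirements untested here as well. Assembly corresponds to the reset sensor or correct band, and says too little about catching a target, so we could enter "preserved" for an inactive ligase. The resemblance is one of logic only. The particular cullin finding, so far from one variant, is that a conservative change outside the interfaces can pass all three tests and impair degradation, apparently by weakening adaptor–substrate binding. Work backwards.

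1. Measure substrate abundance, S, at matched, nonsaturating expression. Provided wild type clearly lowers it, calculate (S_vector − S_variant)/(S_vector − S_wild-type). One means normal activity and zero means none.
2. Briefly inhibit the proteasome, then compare EWS–FLI1 per immunoprecipitated SPOP in all three conditions.
3. Deplete CUL3 and SPOP separately in the variant line and several wild-type lines. Enter "preserved" only if activity and binding are normal and substrate rises in the variant line too.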